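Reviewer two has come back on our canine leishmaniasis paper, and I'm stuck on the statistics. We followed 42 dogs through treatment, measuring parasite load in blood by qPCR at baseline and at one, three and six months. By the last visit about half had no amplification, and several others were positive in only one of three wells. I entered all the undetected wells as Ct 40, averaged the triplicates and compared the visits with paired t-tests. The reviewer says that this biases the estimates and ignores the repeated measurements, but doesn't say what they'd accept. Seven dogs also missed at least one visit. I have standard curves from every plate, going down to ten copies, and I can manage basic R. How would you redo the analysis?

I'd fit a censored mixed model, which handles both objections. Convert each well to log10 copies using its plate's curve, adjust for blood volume or DNA input, and mark undetected wells as left-censored at the detection limit. Keep the lone positives, noting that values below ten copies are extrapolated.

With one row per well and the limit entered for negatives, use brms: `brm(logload | cens(censored) ~ visit + (1 | dog/visit), data = d)`. Make visit a factor and code censored as "left" or "none". All 42 dogs stay in, assuming visits were missing at random, so report why they were missed.

Present fold changes from baseline with credible intervals, plus the proportion positive per visit. Your curves may not establish the detection limit, so repeat the fit at one, three and ten copies.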